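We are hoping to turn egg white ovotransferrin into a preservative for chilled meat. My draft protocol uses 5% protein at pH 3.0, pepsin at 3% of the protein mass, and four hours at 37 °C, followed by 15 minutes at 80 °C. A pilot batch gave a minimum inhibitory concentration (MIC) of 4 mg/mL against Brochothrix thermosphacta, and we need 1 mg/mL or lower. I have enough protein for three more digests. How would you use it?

Stop half of each remaining digest by raising its pH, and compare it with the other half heated as usual. With lactoferrin, heat inactivation can cost around twentyfold in antibacterial potency. Its best-known peptide, lactoferricin, is heat stable, but a whole digest may work through larger fragments or several peptides together. The evidence is narrow and may not extend to ovotransferrin, so you cannot simply divide your pilot MIC by twenty.

1. After digestion, gradually stir 1 M NaOH into one half until it holds at pH 8.0. This inactivates pepsin.
2. Give the other half its 15 minutes at 80 °C, cool it, and match the final pH and salt.
3. Freeze-dry both without fractionating, and confirm digestion by SDS-PAGE.
4. Measure both MICs as starting protein, using one endpoint. Include intact ovotransferrin and a salt-matched enzyme blank.

Divide each heated MIC by its unheated partner. Ratios of four or more across the three digests point to heat damage, while a ratio of two is within assay noise. If the unheated material meets your target, test it next in meat, including any later cooking.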